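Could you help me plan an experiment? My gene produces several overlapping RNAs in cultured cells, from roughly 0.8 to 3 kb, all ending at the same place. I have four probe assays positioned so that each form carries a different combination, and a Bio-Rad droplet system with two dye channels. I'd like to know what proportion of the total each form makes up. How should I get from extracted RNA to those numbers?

A quick run with standard reagents could overstate your short forms. Random hexamers copy one RNA into separate pieces that enter different droplets, and practical experience with Bio-Rad's one-step kit is that four-region assays can miss regions. Priming and validation deserve most of your attention.

1. Start with DNase-treated RNA whose integrity number exceeds 9. Degradation moves counts from long forms to short ones.
2. Reverse transcribe 500 ng in a tube using SuperScript IV and one gene-specific primer downstream of every target. Leave out hexamers.
3. Dilute the cDNA until fewer than 20% of droplets contain any target.
4. In each 20 µL reaction, combine 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 0.27 µL of 300 mM DTT and primers at 1.8 µM, which I take to mean per pair. Within each dye, use one probe at 250 nM and the other at 500 nM, so brightness separates them.
5. Generate droplets, amplify, classify the patterns and Poisson-correct for molecules sharing a droplet by chance.
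6. Because results vary from lab to lab, put a nearly intact synthetic RNA with your regions at their true spacing through the same procedure. Run replicates well below 20% positive, with a no-reverse-transcriptase control. A degraded standard can hide losses, since fragments without the priming site go uncounted.
7. Compare its corrected intact fraction with electrophoresis. If yours is much lower, recheck the standard for damaged ends, which electrophoresis can miss, then change priming or workflow and test again. This reveals lost linkage but not its cause.

The recipe distinguishes the forms of one transcript family in liver cells and tissue, without a side-by-side comparison behind it. Its full-length yield is unknown, and unfinished cDNAs could resemble your middle forms. Run the standard first, and move on to your cells once it passes.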